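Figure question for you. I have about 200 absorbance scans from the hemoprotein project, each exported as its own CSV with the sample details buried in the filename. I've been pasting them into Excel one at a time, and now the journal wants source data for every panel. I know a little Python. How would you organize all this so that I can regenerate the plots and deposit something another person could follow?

I'd keep the raw CSVs untouched, describe them in one sample sheet, and write a short script per figure that saves both the plot and its source data. That way the deposited numbers always match the published panel.

Back everything up, then make a project folder containing raw, scripts, figures and source_data folders. Add samples.csv, with one row per scan and columns for scan ID, filename, date, variant, prep, concentration, buffer, redox state, ligand, path length, replicate and matching blank. Use pathlib to list the files and split their names into a first draft, then correct it by hand, which is quicker than coding for every naming exception. Flag excluded scans with a reason, and list which scan IDs belong to each panel in a separate panels.csv, since some will appear twice.

Write one shared loading function with pandas.read_csv that skips the instrument header and returns scan ID, wavelength and absorbance. Plot all 200 scans once to catch bad imports or mislabeling, and check that wavelength grids match before subtracting blanks or calculating difference spectra. Each figure script then selects its scans, applies any corrections, plots with matplotlib, and writes exactly those values to a file such as Fig2b.csv, with units in the column names. Include the individual replicates behind any averages. If the journal wants a workbook, pandas.ExcelWriter can make one sheet per panel.

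Get one panel working first and compare it with your Excel version. Jupyter notebooks are fine if you prefer them, provided they run from top to bottom after a restart.

For the deposit, add a README covering the instrument settings, column meanings, processing steps and how to run the scripts, plus a requirements.txt and a license. Use relative paths, and ask a labmate to regenerate the figures on their own computer. Then upload the folder to Zenodo, which lets you reserve a DOI for the manuscript before publishing the files.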